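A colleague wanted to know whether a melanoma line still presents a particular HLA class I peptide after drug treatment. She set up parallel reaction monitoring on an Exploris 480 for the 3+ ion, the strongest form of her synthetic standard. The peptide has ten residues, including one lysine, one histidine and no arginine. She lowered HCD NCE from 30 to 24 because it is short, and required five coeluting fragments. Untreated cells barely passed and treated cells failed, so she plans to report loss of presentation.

That conclusion should wait, because the assay may be wasting much of its signal. Her ion carries three protons but has only two basic side chains, counting Arg, Lys and His and ignoring the N-terminal amine. The spare proton probably promotes backbone cleavage at very little energy. The best NCE can then be in the mid-teens, even if the 2+ ion prefers about ten units more.

Needing five fragments does not justify 24. Several specific fragments can already be abundant near 15, and extra energy destroys the long ones.

She should infuse the standard and sweep NCE from 4 to 42 in steps of 2, taking five scans per setting in random order. After excluding precursor-derived ions and fragments shorter than three residues, she should average the scans and choose the energy where the fifth strongest fragment has its highest absolute intensity, checking that it falls on both sides. Leftover precursor is acceptable. She can then record a new reference spectrum and rerun both samples before interpreting the missing signal.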